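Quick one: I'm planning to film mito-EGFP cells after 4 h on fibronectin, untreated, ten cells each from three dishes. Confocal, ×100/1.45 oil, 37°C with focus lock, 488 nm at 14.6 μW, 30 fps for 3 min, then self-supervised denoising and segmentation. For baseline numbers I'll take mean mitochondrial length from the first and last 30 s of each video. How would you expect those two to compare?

Let's start with what could change in three minutes. Mitochondria divide and fuse on that timescale, but in untreated cells the two roughly balance. After four hours on fibronectin, any remaining spreading is slow compared with the 150 seconds between our window centres. A systematic difference would therefore most likely come from the imaging.

We deliver 14.6 μW for 180 seconds, or about 2.6 mJ. If that reaches a field 50–100 μm across, we get roughly 0.15–0.6 W/cm², or 25–100 J/cm² in total. Those are modest levels for EGFP, and the 5,400 frames simply divide up that dose. We might see some dimming, perhaps up to a few tens of percent, but length changes only when tubules become faint enough for the segmentation to break them, which would probably take a much larger loss. The same light could cause fragmentation through photodamage, but EGFP's enclosed chromophore is a poor sensitiser compared with many mitochondrial dyes, so that is also unlikely over this period. A tightly zoomed scan would reduce our margin.

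Next we ask whether the denoiser suits this material. Such methods were built for images with independent noise and structure that persists across neighbouring pixels or frames. Photon noise meets the first condition. For the second, even a mitochondrion moving at 1 μm/s travels only about 33 nm per frame, well below our roughly 200 nm resolution. Any remaining tendency to join touching tubules should affect both windows similarly, and temperature control and focus lock limit drift.

So we expect the first and last 30 seconds to give essentially the same mean length. Individual cells will move a little either way as mitochondria divide, fuse or leave the focal plane, but we should see no consistent shortening, and either window should serve as our baseline.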